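Dear colleague,

Weighing a single cell in liquid is meant to reveal how fast it builds new material. At the start of mitosis, however, the cell also swells, possibly by importing ions, and its weight gain can overstate synthesis. Any instrument that responds to two processes will lend the gains of one to the other. Keep that in mind for your project.

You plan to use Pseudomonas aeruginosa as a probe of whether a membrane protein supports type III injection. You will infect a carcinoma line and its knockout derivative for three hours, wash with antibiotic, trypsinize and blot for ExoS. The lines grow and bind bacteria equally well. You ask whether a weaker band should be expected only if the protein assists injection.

Your readout also has two ways to change, and either will be booked under the name you give it. Injection is your biosynthesis, and ExoS from engulfed bacteria, equally safe from trypsin, is your swelling. A knockout that merely reduced engulfment would probably weaken the band too, and you would assign the protein the wrong function.

Equal binding can conceal severalfold differences in uptake, so treat internal bacteria as a population to measure. Colony totals won't distinguish them. Infect matching slides, label the outside bacteria, then fix, permeabilize and label them all in a second color. Count both kinds in about 150 cells per line across experiments. If band and internal count fall together, report both and leave injection open.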